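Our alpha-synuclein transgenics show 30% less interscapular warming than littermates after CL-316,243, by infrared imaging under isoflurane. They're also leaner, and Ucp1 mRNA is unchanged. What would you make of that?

I wouldn't call it a brown fat defect yet. My first suspicion is the measurement, followed by two biological explanations.

- Leaner mice have different insulation and cool faster, while isoflurane suppresses thermogenesis and increases heat loss. Compare absolute interscapular, rump and rectal temperatures, since warmer starting skin can also shrink the rise. If your line has widespread sympathetic impairment, anesthesia might also limit oxygen delivery to brown fat more in the transgenics, though that's uncertain for this model and anesthetic.
- Smaller fat stores may supply less fuel. Measure glycerol and fatty acids before and 15 to 30 minutes after CL.
- Capacity or signaling could really be reduced, because Ucp1 mRNA is a poor guide to either. Measure UCP1 protein per whole depot, adding tyrosine hydroxylase because synuclein can affect sympathetic nerves. CL bypasses the nerves to fat, so damage there would act through chronically reduced stimulation.

The most useful next experiment is awake calorimetry at 30 °C. Acclimate them, inject saline to gauge the handling response, then give 1 mg/kg CL subcutaneously once they settle, comparing absolute VO2 increases with body weight as a covariate. Use quiet periods, as some synuclein lines are hyperactive. A normal response points to the anesthesia or imaging conditions, a low response with low UCP1 supports lost capacity, and a low response with normal UCP1 suggests fuel, signaling or circulation. Check any deficit by respirometry on freshly digested brown fat.

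Without calorimetry, repeat the imaging awake, shaving a couple of days beforehand and ideally using younger mice whose weights haven't yet diverged.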